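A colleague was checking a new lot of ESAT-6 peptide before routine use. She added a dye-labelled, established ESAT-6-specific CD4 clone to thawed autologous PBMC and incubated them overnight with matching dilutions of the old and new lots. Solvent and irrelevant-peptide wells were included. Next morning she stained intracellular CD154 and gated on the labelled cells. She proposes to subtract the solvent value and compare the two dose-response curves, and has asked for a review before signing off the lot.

**Review:** Subtract the solvent value and compare the curves as proposed. The gated cells are a clone whose specificity is already known, so CD154 only has to show how strongly each lot activates them.

Overnight CD154 staining can mislead when it is used to decide whether a person is sensitised to tuberculosis. There, rare specific cells must be found among many unrelated CD4 cells, and background noise or non-specific activation can pass for a response. Such calls should rest on IFN-γ, TNF or IL-2, with both statistical significance and a fold increase over background. Here the dye gate excludes the unrelated cells, and nobody is being classified, so those additions are unnecessary.

Plot the net CD154-positive percentage against concentration, and accept the lot if its plateau and half-maximal concentration agree with the old lot within the usual tolerance. Reports on CD154 background are mixed across laboratories, and the routine look at her solvent and irrelevant-peptide wells will show how it behaves here.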